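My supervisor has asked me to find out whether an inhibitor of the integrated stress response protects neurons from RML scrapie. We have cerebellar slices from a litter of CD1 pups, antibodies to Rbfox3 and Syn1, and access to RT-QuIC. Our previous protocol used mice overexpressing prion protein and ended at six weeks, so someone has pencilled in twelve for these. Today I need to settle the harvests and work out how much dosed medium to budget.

Wild-type slices can lose neurons about as slowly as infected mice do, long after their prion load stops rising. I should expect a plateau around week 11 but no clear damage until about week 20. At twelve weeks, even a good inhibitor would probably have nothing to prevent.

I will harvest every 28 days through day 168, put most slices into days 140 and 168, and make the last my primary comparison. Good cultures survive that long, though I want a backup batch. Three 1 mL feeds weekly come to 72 mL per insert before overage.

To check our pace, I will fit untreated log10 seeding activity over time t to y = M/(1 + exp(−k(t − h))), with maximum M, rate k and midpoint h. The plateau falls at h + ln(19)/k, and I will provisionally add nine to ten weeks.

Before claiming protection, I need less Rbfox3 and Syn1 area in untreated infected slices than in age-matched mocks. Otherwise, my result is inconclusive. These dates rest on sparse evidence, but only earlier loss in our own pilot would justify shortening them.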